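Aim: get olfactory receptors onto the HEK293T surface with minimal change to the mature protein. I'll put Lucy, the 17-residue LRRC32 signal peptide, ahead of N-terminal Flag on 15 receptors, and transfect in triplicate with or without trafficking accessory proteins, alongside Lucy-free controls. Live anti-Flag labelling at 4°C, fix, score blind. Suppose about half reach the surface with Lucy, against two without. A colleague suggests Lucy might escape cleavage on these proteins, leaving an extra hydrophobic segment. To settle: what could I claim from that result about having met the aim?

Live labelling at 4°C reports Flag exposed outside intact cells. With matched Lucy-free controls and blind scoring, going from two receptors to seven or eight would be a clear gain in surface delivery.

The staining does not itself report cleavage, since Flag could be accessible either way. The question is whether there is a good reason to expect failure. Signal peptidase mainly reads the peptide's own features: a short hydrophobic core, followed by small residues at positions −3 and −1. These travel with Lucy, which is why signal peptides are routinely moved between proteins, including ahead of Flag on GPCRs. Failure would be more likely with a proline just after the site, a damaged cleavage motif or a core long enough to act as a membrane anchor. Here the natural 17-residue peptide is intact and is followed by a hydrophilic tag. All 15 constructs also share that junction, so the different receptor sequences lie away from the cut. Retention is therefore unlikely, and I have no reason to redesign.

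I could claim that Lucy meets the aim for about half of the receptors tested, against two of 15 reaching the surface without it, stating which ones also needed accessory proteins. The mature receptors are expected to carry only the Flag tag, and I would describe Lucy as a cleavable leader whose removal is inferred from the design rather than measured here.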